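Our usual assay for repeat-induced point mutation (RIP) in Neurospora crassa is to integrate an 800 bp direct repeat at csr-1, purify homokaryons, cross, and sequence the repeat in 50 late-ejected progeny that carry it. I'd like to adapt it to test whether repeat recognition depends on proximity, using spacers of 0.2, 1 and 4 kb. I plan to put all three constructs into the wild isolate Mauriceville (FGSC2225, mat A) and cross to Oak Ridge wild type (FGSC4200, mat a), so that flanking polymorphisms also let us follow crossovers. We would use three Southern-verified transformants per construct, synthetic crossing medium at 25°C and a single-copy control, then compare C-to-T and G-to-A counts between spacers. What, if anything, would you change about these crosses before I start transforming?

Let's see, the repeat and locus stay constant, so spacing is the main variable. Southerns should catch extra copies, the single-copy control covers mutation unrelated to duplication, and taking late spores throughout keeps timing comparable. Counting within the repeat also means that longer spacers won't simply add more scored sites.

Could crossovers confuse things? RIP happens before the parental nuclei fuse, and meiotic crossing over comes afterwards, so the flanking polymorphisms shouldn't interfere with recognition between the two copies.

But that timing raises another point. RIP acts inside the haploid nucleus carrying the repeat, and here that would always be a Mauriceville nucleus. You're choosing that strain for its markers, yet also making it the host for the process you're measuring. Wild isolates needn't match the laboratory strain in RIP efficiency, and nothing you've described establishes how well this one mutates an 800 bp repeat. Nor can we count on the Oak Ridge partner to make up a shortfall while the nuclei are still separate.

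Would that matter if all three constructs share the background? A modest reduction wouldn't, but weak RIP could leave all three near zero, and you couldn't tell whether proximity mattered. Three transformants would share the same weakness, and the single-copy control should read zero anyway, so neither protects you. I don't know that Mauriceville is weak, but you would find out only after building, crossing and sequencing everything.

Do the crossovers require that gamble? They only need the parents to differ at flanking sites, which holds whichever parent carries the construct. Oak Ridge is the standard background for RIP, and transforming it costs no extra work.

So I'd swap the parents' roles. Put all three constructs and the single-copy control into Oak Ridge FGSC4200, cross them to untransformed Mauriceville, and keep the rest as planned.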